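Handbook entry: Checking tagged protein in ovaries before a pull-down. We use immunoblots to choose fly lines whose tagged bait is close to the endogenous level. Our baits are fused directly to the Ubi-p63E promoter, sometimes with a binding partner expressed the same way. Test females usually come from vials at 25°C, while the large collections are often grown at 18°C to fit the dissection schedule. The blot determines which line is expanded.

1. Approve a line only at the temperature used for the large collection. A constitutive promoter does not guarantee a constant dose. Ubi-p63E products can be more plentiful at 18°C, unlike typical GAL4/UAS products, so a bait approved at 25°C may be in excess at harvest.
2. If both incubators are needed, raise the line in each and dissect age-matched ovaries. The expectation comes only from MSL1 with MSL2 at 86Fb, so other baits, sites and tissues require testing.
3. Detect bait and partner, and include wild-type ovaries. These show whether expression is already high and whether a stabilizing partner rises too.
4. Load twofold dilutions to keep quantification in range. Compute R = (bait/loading control at 18°C) / (bait/loading control at 25°C).
5. Repeat with independent cultures, since repeat lanes miss variation between bottles. A confidence interval for log R wholly above zero supports an increase, while R near one makes this concern unlikely.
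6. Grow mutant and control baits together at equal copy number, because excess bait can hide weakened binding.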